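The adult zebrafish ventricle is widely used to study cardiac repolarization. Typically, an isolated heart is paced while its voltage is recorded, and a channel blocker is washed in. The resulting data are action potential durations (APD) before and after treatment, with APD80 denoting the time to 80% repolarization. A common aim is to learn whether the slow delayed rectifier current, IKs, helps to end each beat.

The size of a prolongation does not reveal its cause. JNJ303, a potent blocker of human IKs, is over a thousand times weaker on zebrafish Kv7.1/KCNE1. At 10 µM it nevertheless lengthens zebrafish APD80 by roughly a sixth, probably through another, unidentified target. Attribution depends chiefly on when the delay occurs and whether it grows once the rapid delayed rectifier, IKr, is blocked.

Begin by measuring APD25, APD50, APD80 and APD90, averaging about ten beats. Take readings before treatment and at 10, 20 and 30 minutes, alongside time-matched controls, since drift can rival a small drug response.

Next, locate the delay by calculating APD80 − APD25 in milliseconds for each heart. This approximates phase 3 and should increase when either delayed rectifier is inhibited. The ratio APD25/APD80 should also fall. Chromanol 293B, which blocks the zebrafish channel, behaves this way, whereas JNJ303 mainly extends APD25.

Shape cannot distinguish IKs from IKr, so test repolarization reserve as well. Superfuse 10 µM E4031 for 30 minutes, verify that APD has stabilized, and introduce the test drug in its continued presence. The ventricle now leans more heavily on IKs. Expect the effect of chromanol to roughly double, and that of JNJ303 to stay about the same.

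Finally, determine potency by voltage clamp in oocytes expressing zebrafish Kv7.1 alone and with zebrafish KCNE1, as the native channel may largely lack this subunit. Activators also require testing on the fish channel.

Assign an effect to IKs when waveform, reserve and channel evidence agree. An early delay with unchanged phase 3 suggests another target, and APD80 alone supports no claim about IKs or KCNE1.

The evidence behind these expectations is limited, and applies to pacing at 1 Hz and 28 °C. Slight phase 3 effects may escape detection. Repeat the checks before extending conclusions to embryos, other species or adrenergic stimulation.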